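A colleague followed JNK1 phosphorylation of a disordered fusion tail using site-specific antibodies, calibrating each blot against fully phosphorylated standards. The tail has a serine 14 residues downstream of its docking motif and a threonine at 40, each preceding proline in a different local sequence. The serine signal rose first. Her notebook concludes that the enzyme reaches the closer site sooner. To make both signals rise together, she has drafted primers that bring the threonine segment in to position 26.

The blots support the order she reports, but they cannot establish her explanation. The closer site also has a different acceptor and different neighbours. JNK1 generally modifies serine faster than threonine, and flanks can be stronger still, whereas spacing between about 13 and 43 residues downstream has little influence. Her deletion will probably leave most of the delay intact. Position would be a major concern if a site lay upstream, where reaction is strongly suppressed.

To synchronise the sites, she should keep their positions and give both the same serine, proline and flanks. To test the cause, she should also exchange the original segments intact. If the serine segment still leads from position 40, sequence is responsible.

These edits alter the epitopes, and identical sites may be indistinguishable to antibodies. She should use single alanine mutants to validate a site-resolved readout, such as NMR, then fit p(t) = 1 − exp(−kt) and look for k_fast/k_slow near 1.

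Experience across labs is mixed, so she should check the exchanged construct before revising her conclusion.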